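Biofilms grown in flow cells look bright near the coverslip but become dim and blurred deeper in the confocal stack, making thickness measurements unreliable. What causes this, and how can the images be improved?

The usual causes are refractive index mismatch and light scattering. An oil objective focused into a watery biofilm develops spherical aberration that worsens with depth, while dense cells and matrix scatter both excitation and emission light.

- Use a water immersion objective, such as a 40×/1.2, with a No. 1.5 coverslip and the correction collar adjusted partway into the film. This is usually the biggest improvement. Oil also overstates depth, so existing stacks need scaling by roughly 0.85 to 0.88.
- Reduce scattering losses with red or far-red labels, and ramp laser power with depth. Ramping is fine for geometry, but compromises intensity comparisons.
- Check the labelling, since stains penetrate slowly and GFP needs oxygen to mature. Stain for longer, and keep medium flowing for fluorescent proteins.
- Limit bleaching with low power and quick scans.

To separate these, scan in the reverse direction, which changes the pattern if bleaching is responsible. Then image fluorescent beads in agarose. If they smear with depth, the problem is optical mismatch, and if they stay sharp, suspect scattering or labelling.

For thickness, let fluorescent microspheres settle on the biofilm's outer surface and measure their distance from the glass, which avoids relying on a brightness threshold. Beyond roughly 50 to 100 µm of dense growth, two-photon microscopy or optical coherence tomography is more dependable.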